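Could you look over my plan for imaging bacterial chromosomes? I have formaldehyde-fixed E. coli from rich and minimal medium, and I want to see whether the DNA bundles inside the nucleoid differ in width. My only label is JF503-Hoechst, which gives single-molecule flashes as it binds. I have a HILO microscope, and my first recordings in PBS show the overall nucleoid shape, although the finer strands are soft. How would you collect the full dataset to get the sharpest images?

The change I would make first is to replace PBS with Tris containing cysteamine (MEA). PBS seems sufficient because binding supplies the blinking, and thiols are known for sending dyes into dark states. Yet this probe is brighter in the MEA recipe, and its binding times stay similar. Expect roughly twice the photons. Since localisation uncertainty scales approximately as 1/√N for N photons, it should fall by about a third.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes, then wash.
2. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set the pH to 8.0 after the MEA is in. You do not need an oxygen scavenger.
3. Begin with 400 pM probe and titrate towards 800 pM while spots remain separate. Do this for both cultures, because growth conditions affect the optimum.
4. Collect 10,000–15,000 HILO frames at 1–5 kW/cm², exposing for 20–30 ms to match events that last about 20–50 ms.
5. Image one field in both PBS and the new buffer at identical settings, with at least three washes between them. Compare photons per frame and nearest-neighbour (NeNA) precision before merging anything.
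6. Compare event durations, as shorter events could signal induced blinking, and make sure the localisation rate holds steady.
7. Merge consecutive localisations for the final images. Use the same buffer for both cultures, so that a difference in precision does not pass for a difference in width.

The advantage is known for the whole recipe, which differs from PBS in buffer species, pH and salt as well as thiol. You would need a matched MEA-free control to credit MEA itself. If you later add PAmCherry, use thiol-free 150 mM Tris at pH 8.0, since reducing buffers can impair that protein.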